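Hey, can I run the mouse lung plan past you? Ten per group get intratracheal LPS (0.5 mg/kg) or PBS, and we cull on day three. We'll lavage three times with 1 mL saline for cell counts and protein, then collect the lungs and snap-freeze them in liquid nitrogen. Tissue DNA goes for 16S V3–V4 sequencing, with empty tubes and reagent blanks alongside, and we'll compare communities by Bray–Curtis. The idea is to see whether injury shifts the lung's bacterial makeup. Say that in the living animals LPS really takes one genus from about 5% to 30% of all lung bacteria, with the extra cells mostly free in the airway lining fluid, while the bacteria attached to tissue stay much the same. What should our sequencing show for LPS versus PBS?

The thing to follow is where the extra bacteria end up. They're free in the lining fluid, which is exactly what three 1 mL washes are meant to recover, and you're sequencing the tissue left afterwards. Would washing both groups alike cancel that out? That would help if the loss were unrelated to the treatment effect, but here you're removing the compartment that changed and keeping the one that didn't.

Lavage is incomplete, so some excess will remain, and uneven recovery from injured lungs will add scatter. Mouse lung also has so few bacteria that reagent DNA could obscure a small remainder. Your blanks will help identify that background, but they can't restore the lost signal.

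I'd pellet an aliquot of whole lavage fluid hard enough to collect bacteria and sequence that too, with a saline blank passed through the catheter. Alternatively, use unlavaged lungs.

As planned, expect the LPS and PBS tissue to look much alike, with at most a modest rise in that genus and weak or no Bray–Curtis separation, despite the real shift from 5% to 30%.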